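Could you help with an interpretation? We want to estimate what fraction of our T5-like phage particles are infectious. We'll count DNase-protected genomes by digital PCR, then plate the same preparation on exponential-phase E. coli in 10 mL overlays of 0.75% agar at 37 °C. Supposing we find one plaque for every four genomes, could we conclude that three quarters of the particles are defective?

Look at what each method asks of a particle. One detects it directly, while the other requires its descendants to spread through a solid material until they become visible. Whenever detection depends on such spreading, a material that impedes it can make working particles look inactive.

Your PCR count is independent of the overlay, but your plaque count isn't. For a T5-like phage, 0.75% agar can yield about a quarter as many plaques as 0.3%, probably because the firmer gel restricts movement. That could account for your whole gap, so you might be blaming the preparation for a loss that occurs on the plate.

Start with ordinary bacteriological agar at 0.3%, or 3 g per liter of broth, over a 1.5% base. Don't substitute agarose for its purity, since at that percentage it can halve plaque width and lose about a third of the count. Plate one dilution series in 0.2%, 0.3% and 0.5% agar, in duplicate, in three independent trials, keeping host density, volume and incubation constant. Find where softening stops raising the titer, and use that plateau in your ratio. Even there, some infectious particles may go undetected, so report the ratio as a minimum infectious fraction.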